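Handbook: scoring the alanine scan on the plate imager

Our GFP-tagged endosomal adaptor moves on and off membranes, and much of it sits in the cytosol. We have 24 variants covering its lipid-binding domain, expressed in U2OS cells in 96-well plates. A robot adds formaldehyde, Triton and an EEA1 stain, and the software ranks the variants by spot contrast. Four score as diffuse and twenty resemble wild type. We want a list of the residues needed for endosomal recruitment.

1. Hold the ranking until you have run a live plate. Detergent can wash out soluble adaptor, so a variant with little binding left may still give crisp spots. The four diffuse variants do not validate the other twenty, and processing can also erase real targeting.
2. Express every variant and wild type at matched, near-endogenous levels. Include free GFP to show how much overlapping cytosol contributes.
3. Add an independent live endosome marker and use confocal mode at 37°C. Record dim cytosol without saturating spots, since both enter the total.
4. Segment endosomes from the marker alone, so variants cannot define their own masks. Try the image mean plus five standard deviations, inspect, and keep one rule.
5. Replace spot contrast with 100 × summed GFP inside the mask / summed whole-cell GFP, after background subtraction. Compare roughly 20–30 cells per variant, across independent transfections, with wild type, whose share may be small.
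6. Process and reimage the wells. Evidence for these errors varies between proteins and labs, so check whether your ranking survives.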